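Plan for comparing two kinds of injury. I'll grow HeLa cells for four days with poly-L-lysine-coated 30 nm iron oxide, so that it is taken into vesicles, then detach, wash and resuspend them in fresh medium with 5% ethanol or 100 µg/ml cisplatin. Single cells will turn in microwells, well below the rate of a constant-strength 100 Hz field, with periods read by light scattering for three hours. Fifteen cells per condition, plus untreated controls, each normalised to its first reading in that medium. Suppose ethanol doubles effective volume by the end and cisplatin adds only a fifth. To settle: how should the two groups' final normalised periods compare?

I picture a cell that has spent four days packing iron oxide into vesicles. Once detached and washed, it rounds up, meets the drug and starts turning. It slips far behind the field, so its particles supply a roughly steady torque, and its period follows viscosity times effective volume.

Could it shed or digest enough iron to mimic swelling? It would have to lose about 17% of its torque to imitate the cisplatin effect, and half to imitate ethanol. Lysosomal dissolution takes days to weeks, and export over three hours is probably a few percent. Even a blebbing or leaky cell should retain its particle-filled vesicles. The untreated cells will show any background drift.

The ethanol-treated cell also sits in medium roughly 15–20% more viscous, but its first reading is taken there, so that cancels. With the wells covered against evaporation, any remaining drift should be small beside a doubling.

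I therefore expect final normalised periods of about 2.0 with ethanol and 1.2 with cisplatin, with controls near 1.0. The ethanol group's value should be roughly 1.7 times the cisplatin group's, with some scatter from irregular shapes.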